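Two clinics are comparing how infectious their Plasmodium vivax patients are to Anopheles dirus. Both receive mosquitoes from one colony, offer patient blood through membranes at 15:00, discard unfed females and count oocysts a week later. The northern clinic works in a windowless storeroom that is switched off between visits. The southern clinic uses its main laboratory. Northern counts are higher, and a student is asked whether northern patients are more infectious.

**1. What else could explain the difference?**

The northern mosquitoes spend more time in darkness. In Anopheles coluzzii fed Plasmodium falciparum, darkness around the meal increases both the proportion infected and the oocyst count. Expect a bias towards the darker clinic, although this is unconfirmed for these species. Because clinic and lighting coincide, the existing counts cannot separate them.

**2. Why are a common feeding hour and removal of unfed females insufficient?**

Those precautions address time of day and willingness to feed. The lighting effect appears even among females that took similar meals at the same hour. Its mechanism is unknown.

**3. What should the clinics do?**

Both should darken all cups for three hours before feeding, cover them with foil during it, and keep them in identical opaque boxes for about 18 hours afterwards. They should check temperature and humidity inside, then use matching 12:12 cycles. To test the effect locally, they can split several patients' samples between dark and lit cups in one incubator. Prevalence takes a binomial model and counts a negative binomial model, with lighting fixed and feed and cup random.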